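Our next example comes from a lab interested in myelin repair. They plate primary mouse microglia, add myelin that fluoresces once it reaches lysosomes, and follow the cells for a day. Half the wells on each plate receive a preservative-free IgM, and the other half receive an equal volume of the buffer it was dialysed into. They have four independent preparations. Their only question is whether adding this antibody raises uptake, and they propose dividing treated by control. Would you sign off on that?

Look at what the control wells received: matched buffer. You would have reason to worry if they held an isotype IgM, because that can drag myelin uptake below baseline and make an inactive antibody appear to work. These researchers already have the baseline itself as their denominator. So yes, sign off. Subtract background, divide treated by buffer within each preparation, and build a confidence interval on the log scale. If the interval, converted back, lies above 1, uptake has increased. Specificity would need an isotype, but that is a separate question.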